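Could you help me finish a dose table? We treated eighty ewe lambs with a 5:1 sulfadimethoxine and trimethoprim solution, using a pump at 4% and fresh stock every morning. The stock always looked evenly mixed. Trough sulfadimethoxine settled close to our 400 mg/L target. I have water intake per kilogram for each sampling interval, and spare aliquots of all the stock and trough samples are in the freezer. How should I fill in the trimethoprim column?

Most people would divide sulfadimethoxine by five, but that could overstate trimethoprim more than tenfold. Being poorly soluble, it can largely fail to reach the troughs even when fresh stock looks even and its partner is on target.

Have your aliquots assayed for trimethoprim itself. Compare the trough results with 80 mg/L and the stock results with 2 g/L to locate any loss. Then multiply trough concentration by intake for each interval and sum each day. Losses depend on the system, so until then enter "not determined", noting that delivery may have been far below nominal.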